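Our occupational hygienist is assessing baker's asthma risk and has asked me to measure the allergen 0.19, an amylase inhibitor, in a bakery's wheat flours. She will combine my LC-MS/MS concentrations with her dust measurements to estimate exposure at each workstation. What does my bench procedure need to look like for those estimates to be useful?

I should extract with mild ammonium bicarbonate. Hot propanol/Tris/DTT looks more thorough because it dissolves so much protein, but after acetone precipitation it gives markedly lower 0.19 readings in some wheat flours. Any such shortfall would pass straight into her estimates and make the bakers' exposure look smaller.

Each 50 mg portion gets two 30-minute rounds at 22°C in 0.5 mL of 50 mM ammonium bicarbonate, pH 7.8. I'll centrifuge at 3,550 × g for 25 minutes, vacuum-dry the pooled liquid and digest it.

Since the outcome isn't consistent from lab to lab, I want to see it here. I'll prepare the bakery's main flour three times by each workflow and measure 0.19 against its labelled peptide standard, per gram of flour, allowing for any extract left unprecipitated. I'll call the result extractable 0.19, because bicarbonate hasn't been shown to recover all of it.

Unless propanol does at least as well, the hygienist gets bicarbonate figures for every flour.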